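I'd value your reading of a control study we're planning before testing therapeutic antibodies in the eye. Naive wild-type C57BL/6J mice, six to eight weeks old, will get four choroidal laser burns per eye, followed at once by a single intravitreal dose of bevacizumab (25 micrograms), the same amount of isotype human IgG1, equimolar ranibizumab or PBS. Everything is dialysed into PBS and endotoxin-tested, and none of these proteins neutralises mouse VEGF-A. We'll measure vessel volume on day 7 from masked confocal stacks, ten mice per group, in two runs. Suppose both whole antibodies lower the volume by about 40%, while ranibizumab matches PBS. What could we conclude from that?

Bevacizumab and the isotype control both carry a human IgG1 Fc, which can engage mouse Fc-gamma receptors on the myeloid cells that influence laser lesions. Ranibizumab is a Fab fragment and lacks it. Your preparation also makes buffer differences and endotoxin unlikely explanations.

Mice can make antibodies to human protein, but that response would have to arise early enough to remove 40% of the growth. In naive animals, specific IgG is only beginning to appear around days five to seven, by which time much of the lesion has formed. A single dose into the eye without adjuvant is also a weak immunisation, so this is an unlikely cause.

You could conclude that human IgG1 at this dose suppresses choroidal neovascularisation independently of its antigen target, most probably through its Fc. Bevacizumab's effect would not be evidence of VEGF blockade. An Fc-silenced IgG1 would test that mechanism while matching size and ocular persistence. For your therapeutic studies, judge each antibody against a dose-matched isotype control, since comparison with PBS alone would overstate its target-specific benefit.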